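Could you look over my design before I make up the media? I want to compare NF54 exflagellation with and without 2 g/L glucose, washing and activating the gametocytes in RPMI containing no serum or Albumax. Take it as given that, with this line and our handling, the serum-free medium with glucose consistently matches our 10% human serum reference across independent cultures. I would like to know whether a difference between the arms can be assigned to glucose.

Most people would begin by leaving serum out, and in your laboratory that is sound. It becomes a problem when serum-free exflagellation swings between experiments even with abundant glucose, as happens with NF54 in Albumax-free RPMI. The remedy then is to retain 0.1% human serum during washing and activation, which restores a dependable response while contributing only about 5 µM glucose.

Your premise, however, is that the serum-free positive control already equals the reference culture after culture. You have no lost reliability to recover.

Split each culture between your two media and give each portion three warm washes in its own medium. Activate in that same medium at room temperature with 100 µM xanthurenic acid, and count exflagellation centres after 20 minutes. Run your usual reference, with glucose and 10% serum, beside them. Males without glucose still become round, so score only true centres.

Go ahead without serum, and attribute a reproducible loss of exflagellation in the unsupplemented arm to the lack of glucose.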